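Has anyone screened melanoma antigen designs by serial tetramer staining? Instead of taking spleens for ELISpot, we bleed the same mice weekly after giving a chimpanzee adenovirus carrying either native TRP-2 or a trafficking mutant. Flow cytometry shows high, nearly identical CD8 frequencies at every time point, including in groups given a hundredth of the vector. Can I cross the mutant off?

Those T cells are primed by antigen from transduced cells. Diluting the vector transduces fewer cells, but each may still make enough to conceal a poorer design, whatever your readout. That explanation is unproven, so test the tie before crossing anything off. Compare both antigens as mRNA in lipid nanoparticles, starting at 1.5 µg intramuscularly, prime and boost, adjusted so that native TRP-2 gives a modest but measurable response. If the mutation targets antigen-presenting cells, compare the vectors in human dendritic cells too. Drop it only if these comparisons also exclude a worthwhile gain.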